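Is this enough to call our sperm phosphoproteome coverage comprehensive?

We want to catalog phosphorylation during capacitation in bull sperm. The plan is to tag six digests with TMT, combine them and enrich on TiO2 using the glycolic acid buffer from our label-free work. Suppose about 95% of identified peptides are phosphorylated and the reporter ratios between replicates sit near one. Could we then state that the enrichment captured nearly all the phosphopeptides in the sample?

**Best answer:** No, because neither number measures capture. Phosphopeptides carrying TMT tend to pass through TiO2, and they can pass through Fe3+-NTA too, probably because the tag weakens retention. You could lose much of your material and still have a 95% pure eluate. Replicate ratios could also stay near one, since a peptide that escapes takes all six channels with it. Your label-free experience doesn't settle how the tagged peptides will behave.

Here is how to get evidence for the claim:

1. Divide a spare sperm digest in two. Give one part TMT and put the other through a mock reaction, then desalt both.
2. Enrich equal amounts with your present TiO2 protocol, at the peptide-to-resin ratio you intend to use.
3. Collect the flow-throughs and washes and enrich them again.
4. For each part, calculate second-round phosphopeptide signal divided by first-round plus second-round signal. Don't compare identification counts, which labeling changes by itself.
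5. Add labeled phosphopeptide standards before enrichment to one aliquot, and the same amount after enrichment to another. The before-to-after signal ratio gives absolute recovery. You need this because a peptide that never binds is missed in both rounds.

If only the tagged part shows extra loss, suspect the label or its by-products. If both lose equally, look at buffer, handling and capacity.

On Fe3+-NTA, the first fix to try is loading in 0.5% acetic acid on a tip equilibrated with it at pH 3.0, keeping it if it beats the usual buffer with acceptable specificity. Don't assume that recipe transfers to TiO2. You can also enrich each digest first and label afterward, so that the resin never encounters the tag.

Keep your plan if little labeled material escapes, and report the measured recovery in place of "nearly all". If the loss is large, move the labeling after enrichment.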